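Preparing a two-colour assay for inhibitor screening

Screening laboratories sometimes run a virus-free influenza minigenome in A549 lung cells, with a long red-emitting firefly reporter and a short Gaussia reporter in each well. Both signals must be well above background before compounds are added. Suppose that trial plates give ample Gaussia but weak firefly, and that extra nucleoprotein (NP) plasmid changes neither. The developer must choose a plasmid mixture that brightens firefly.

Begin by raising NP and all three polymerase plasmids proportionally. NP that suffices at baseline may become inadequate afterwards, and polymerase alone can dim both reporters, especially the longer one, while improving their normalised ratio. Compare baseline, each increase separately and the combined increase, holding total DNA constant. For each mixture, divide the firefly/Gaussia ratio in shared wells by that from single-reporter wells. This measures balance only, so select the mixture by raw firefly in shared wells relative to baseline. Confirm the choice in a replicated pilot, since the pattern may differ between cell types.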